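A yeast daughter that doubles every 120 minutes adds less volume before committing to division than one that doubles every 90, even when both start equally large and wait equally long. Screens based on volume gain consequently flag slow growers as having lost a restraint on division.

In hippocampal slices, neurons that have induced the gene Fos yield less calcium fluorescence per spike, for unknown reasons. Their firing in living animals is therefore probably underestimated, however many cells are imaged.

Both scores blend the intended property with a bystander, and replication only makes the blend more precise.

Worked case

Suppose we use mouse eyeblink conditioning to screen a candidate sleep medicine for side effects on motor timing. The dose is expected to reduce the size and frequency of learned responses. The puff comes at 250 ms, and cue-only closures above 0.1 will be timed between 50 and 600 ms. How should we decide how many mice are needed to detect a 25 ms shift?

Learning strength is the bystander here, as growth rate and fluorescence yield were above. The threshold accepts small, randomly timed movements, and these will occupy more of the treated group's record. If a fifth of detections were spread evenly across this window, a true 150 ms onset would average 185 ms. That artefact exceeds the effect sought, and peaks would shift too, though less. Extra mice would merely make us surer of a false side effect.

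Sample size must therefore be calculated for an analysis that adjusts for each trial's amplitude. Run a pilot and plot amplitude against latency in both groups. Fit onset and peak separately with `latency ~ group + amplitude + factor(session) + (1|mouse) + (1|mouse:session)`, keeping unadjusted fits for comparison, and simulate a 25 ms shift from the adjusted model to choose numbers. If amplitudes barely overlap, adjustment is unreliable, so seek overlap through longer training before adding animals.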